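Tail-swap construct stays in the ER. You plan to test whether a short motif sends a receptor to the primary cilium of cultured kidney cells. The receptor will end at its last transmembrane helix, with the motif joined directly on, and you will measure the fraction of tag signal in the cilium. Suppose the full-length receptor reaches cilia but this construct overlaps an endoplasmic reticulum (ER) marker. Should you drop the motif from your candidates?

Possible cause: Look in the native protein for a lysine or arginine just after the helix, since a flush cut can remove it. In wild-type mouse rods, tailless rhodopsin missing that lysine stays in the ER despite carrying a working targeting motif. Restoring the lysine gets roughly a third to the outer segment. For other receptors and cultured cells, the effect is unsettled, so treat the missing residue as a possible confound.

Action: Compare the bare truncation, the truncation plus motif, a short native stub containing the basic residue, and the basic residue followed by the motif. Put a small tag on the opposite terminus. Measure ciliary fractions alongside full-length, untargeted and ER-resident references.

Interpretation: If the cut is masking the motif, expect residue plus motif to outperform the other three, and count partial delivery as rescue. Add an alanine-plus-motif version to guide the design. Keep the basic residue if only it rescues, optimize spacing if both do, and restore more tail if neither does.

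Leave the motif on your list and reclone it behind the native basic residue.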